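Cleaning a functional brain scan is supposed to remove noise and leave neural activity. Yet under ketamine, one accepted clean-up shows regions mostly becoming more connected, and another shows them becoming less so, possibly through differences in leftover artefacts. Each finding can be significant, because a significance test takes the route to its data for granted.

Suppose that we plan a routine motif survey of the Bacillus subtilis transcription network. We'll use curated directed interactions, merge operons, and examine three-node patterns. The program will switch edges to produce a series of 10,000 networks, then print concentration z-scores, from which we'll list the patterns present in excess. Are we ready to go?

We too are taking one route, whose influence our test cannot see. Our clean-up choice is the statistic, and our route also includes a particular random walk. If that walk loiters among similar networks, the spread tends to shrink, and our list gains false motifs.

So amend the plan. Ten thousand correlated networks can deliver a very different p-value on repetition, which means that we need four seeds at least. Compare their histograms and verdicts. If they clash, lengthen the switching before and between samples, and if they still clash, report the matter unresolved. Then remember that concentration is a share of a changing total, and may show enrichment where counts show depletion. Commit to one now, and compute both.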